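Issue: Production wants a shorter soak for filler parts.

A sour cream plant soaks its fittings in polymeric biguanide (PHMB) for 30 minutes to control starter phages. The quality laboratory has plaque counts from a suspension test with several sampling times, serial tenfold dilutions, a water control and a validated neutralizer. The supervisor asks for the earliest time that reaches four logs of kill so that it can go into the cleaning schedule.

The first low count may mislead you. Even with sound neutralization, PHMB can bundle viable phages so that many register as a single plaque.

Convert every plate to its own titer and tabulate these by time and dilution. Look for later titers rising beyond the water control's variation, or further dilution yielding higher titers than counting error allows. If either happens repeatedly, suspect aggregation and derive neither a kill figure nor a shorter soak. Stable bundles can escape both checks, and the evidence is thin, so have treated and untreated phage compared by electron microscopy before changing the schedule.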